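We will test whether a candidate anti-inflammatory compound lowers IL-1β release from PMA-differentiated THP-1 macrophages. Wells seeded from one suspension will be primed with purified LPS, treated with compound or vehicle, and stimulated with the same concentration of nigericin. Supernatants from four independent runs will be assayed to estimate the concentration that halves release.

Adding equal numbers of two bacterial strains does not guarantee equal numbers inside macrophages. Ingestion can vary by strain, and serum opsonization can change both ingestion and IL-1β output. Infection experiments accordingly need intracellular counts and cytokine readings with and without opsonization. Our stimulus is nigericin, a dissolved molecule, and no well contains bacteria to coat or engulf. Comparison at equal stimulus concentration is appropriate.

Concentrations will be interpolated from each plate's standard curve, and technical replicates will be averaged. Within each run, percentage response will be calculated as 100 × (treated − baseline) / (vehicle − baseline), where baseline wells receive LPS without nigericin. Solvent concentration will be constant throughout, and compound-only wells will provide the routine viability check.

We will fit a four-parameter logistic curve against log concentration for each run, treating the run as the unit of replication. Potency will be reported as the geometric mean of the four concentrations giving half the vehicle response, with its confidence interval.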